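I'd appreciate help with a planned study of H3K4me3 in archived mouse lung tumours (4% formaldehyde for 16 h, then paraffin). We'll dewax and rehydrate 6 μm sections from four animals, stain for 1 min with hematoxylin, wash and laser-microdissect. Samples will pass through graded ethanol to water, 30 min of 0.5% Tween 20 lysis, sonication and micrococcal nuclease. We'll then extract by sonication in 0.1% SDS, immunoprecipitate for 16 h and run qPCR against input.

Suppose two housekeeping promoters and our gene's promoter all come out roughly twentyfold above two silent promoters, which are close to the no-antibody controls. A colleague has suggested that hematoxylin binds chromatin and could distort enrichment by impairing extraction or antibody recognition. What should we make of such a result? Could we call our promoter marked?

Let's imagine we call the promoter marked, every control behaves, and we turn out to be wrong. Where could that have happened?

We can start with hematoxylin. Its aluminium complex does bind chromatin, so reduced extraction or epitope access is conceivable. But one minute is a light stain, followed by washing, detergent and sonication. Any general loss of chromatin also affects the input, so it largely divides out, while serious epitope masking would flatten our housekeeping signals. To create a false positive, the dye would have to favour our promoter twentyfold over silent promoters in the same tube, in an antibody-dependent way. We have no plausible mechanism for that.

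Next, nuclease and sonication can release open chromatin preferentially. Provided we take input from the same final soluble extract, that bias is in the denominator too. It could shift the ratios somewhat, but is very unlikely to manufacture twentyfold enrichment.

That takes us back to the step these controls cannot see, which is the choice of cells we cut out. Housekeeping promoters are marked in stroma and leukocytes as well as tumour, so could those cells supply our signal? If they made up a tenth of the material and alone carried the mark, we would expect roughly a tenth of the housekeeping signal, assuming similar marking per cell. Matching the housekeeping promoters would take heavy contamination or exceptionally strong marking in that minority. That is unlikely in tumour-rich dissections, and our section images let us check the composition.

So yes, with this pattern across the four animals, we can call the promoter H3K4me3-marked in the dissected tumour tissue. Hematoxylin might cost some yield, but it would not explain the result, and we need not change the protocol. The enrichment does not tell us that every cell carries the mark or that the gene is being transcribed.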